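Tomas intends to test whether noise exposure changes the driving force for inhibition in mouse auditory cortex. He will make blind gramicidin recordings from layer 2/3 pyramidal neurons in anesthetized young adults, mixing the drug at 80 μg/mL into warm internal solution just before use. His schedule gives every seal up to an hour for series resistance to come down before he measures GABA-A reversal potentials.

Series resistance falls as gramicidin forms pores in the sealed membrane. With this mix, successful patches in living mouse visual cortex reach about 50 MΩ within 10 minutes. Slower ones seem not to become usable, though they may just be dropped or lost too soon. Tomas's hour probably wastes 50 minutes per failure, but he should check the timing in auditory cortex by following some slow seals in spare approved time. Unless waiting yields more cells per hour, he should record once resistance stabilizes below 100 MΩ and restart whenever it remains above that at 10 minutes.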